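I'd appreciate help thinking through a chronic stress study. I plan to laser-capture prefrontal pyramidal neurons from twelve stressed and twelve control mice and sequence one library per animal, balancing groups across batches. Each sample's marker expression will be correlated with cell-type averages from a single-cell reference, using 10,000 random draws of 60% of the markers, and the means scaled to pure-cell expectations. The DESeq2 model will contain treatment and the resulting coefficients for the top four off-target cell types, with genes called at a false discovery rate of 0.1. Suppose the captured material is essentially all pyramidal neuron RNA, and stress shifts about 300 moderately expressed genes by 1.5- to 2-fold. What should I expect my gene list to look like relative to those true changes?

Expect a mostly correct but incomplete list, containing nearly all the 2-fold changes and perhaps half of those near 1.5-fold. As a rough estimate, you would recover 200 to 250 true genes, with false calls making up about a tenth of the list.

If variation between samples is around 30%, twelve mice per group gives a standard error of roughly 0.2 log2 units. A 2-fold change is then five standard errors from zero, while a 1.5-fold change is three, close to the cutoff after multiple testing. Noisier libraries would lower the yield.

With pure captures, the four contamination coefficients will mostly describe noise. They could absorb the stress effect if they tracked treatment closely, but that would require stress to reshape the off-target marker profiles, which is unlikely when only about 2% of expressed genes change modestly. Including them reduces your residual degrees of freedom from 22 to 18 and widens standard errors by roughly 10%. That costs some borderline genes without systematically shrinking the fold changes.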